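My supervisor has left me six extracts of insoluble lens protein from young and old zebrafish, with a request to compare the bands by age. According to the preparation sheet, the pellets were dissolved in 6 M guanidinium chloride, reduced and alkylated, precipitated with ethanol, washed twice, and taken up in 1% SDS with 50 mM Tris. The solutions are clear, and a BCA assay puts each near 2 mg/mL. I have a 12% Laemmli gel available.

The mention of guanidinium makes me check what is actually in these tubes. When it is still present at molar concentrations, it precipitates dodecyl sulfate and disturbs stacking. Loading such samples directly involves matching them at about 3 M, running at 80 V until precipitate forms and dye enters the stacker, and then flushing the wells and renewing the buffer.

Here, however, the protein was precipitated with ethanol and washed. The guanidinium left with the supernatants, and the samples are now in SDS and dilute Tris. Their clarity fits that history. There is no reason to add salt back or interrupt the run, so I will do an ordinary gel.

1. I will use the individual BCA values to take 15 µg from each extract, which is about 7.5 µL, and make each up to 16 µL with the same SDS and Tris solution.
2. I will add 4 µL of reducing 5× Laemmli buffer, heat at 95 °C for five minutes, and spin the tubes briefly.
3. I will assemble the tank with Tris-glycine-SDS running buffer and load the samples beside a ladder, alternating young and old so that gel position cannot pass for an age effect.
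4. I will run at 80 V through the stacking gel and then at about 120 V. I will stop before the dye leaves the bottom, since many lens proteins are small.
5. I will stain with Coomassie, destain until the background is clear, and image the whole gel without saturating the strongest bands.

Before interpreting anything, I will check that the lanes have similar widths and similar total staining. If the crystallins are so heavy that neighboring bands merge, I will repeat with less protein. Otherwise I can compare the patterns as they stand, giving weight to differences that appear consistently among the extracts of each age.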